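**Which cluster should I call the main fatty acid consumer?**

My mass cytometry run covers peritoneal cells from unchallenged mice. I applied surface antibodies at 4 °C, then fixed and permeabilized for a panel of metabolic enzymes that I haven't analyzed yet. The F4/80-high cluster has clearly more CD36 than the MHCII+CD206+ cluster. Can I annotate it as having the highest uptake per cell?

**Best answer:** Expect the opposite order. Metal tags share the blind spot of any cold surface stain: MHCII-high macrophages gain surface CD36 within 20 minutes at 37 °C. Check CPT1A in your intracellular panel, plus Cd36/Pparg transcripts if available. Like mitochondrial potential, these correctly favor MHCII+CD206+ cells.

Before annotating, give fresh cells 5 µM BODIPY C16 with 0.5 mM BSA for 20 minutes at 37 °C and compare subsets within mice on a fluorescence cytometer. Also divide warmed by cold CD36 signal per cluster after background subtraction. Anything above one suggests understated availability.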